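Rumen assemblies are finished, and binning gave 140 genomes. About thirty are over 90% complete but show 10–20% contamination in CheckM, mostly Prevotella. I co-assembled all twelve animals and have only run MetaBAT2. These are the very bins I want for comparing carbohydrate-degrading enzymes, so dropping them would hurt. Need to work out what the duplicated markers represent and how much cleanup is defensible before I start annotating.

My best bet is that these bins mix closely related Prevotella strains or species, which co-assembling twelve animals encourages. I'll start with CheckM's strain heterogeneity score. High values mean the duplicated markers are similar (over 90% amino acid identity by default), suggesting close relatives, while low values suggest foreign contigs. Then I'll locate the duplicates, compare their contigs' taxonomy and coverage across animals, and run CheckM2 and GUNC, remembering that GUNC can miss mixtures within a genus.

For cleanup, I'll map each animal separately, rerun MetaBAT2 with all twelve coverage profiles if I haven't already, add SemiBin2 and CONCOCT, and combine them with DAS Tool. Remaining problems go into anvi'o. Removing contigs is defensible when coverage, composition or taxonomy disagree, but deleting them just for carrying duplicate markers only improves the score. For persistent strain mixtures, I'll assemble the animals where each bin is most abundant individually, rebin and dereplicate with dRep.

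I'll aim for over 90% completeness and under 5% contamination, and check whether including bins at 5 to 10% changes the conclusions. Anything worse can still contribute to a genus-level enzyme catalogue.

Polysaccharide utilization loci can have unusual composition and vary between strains, so cleanup could strip out exactly what I want. I'll keep the original bins and run dbCAN on the removed contigs too.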